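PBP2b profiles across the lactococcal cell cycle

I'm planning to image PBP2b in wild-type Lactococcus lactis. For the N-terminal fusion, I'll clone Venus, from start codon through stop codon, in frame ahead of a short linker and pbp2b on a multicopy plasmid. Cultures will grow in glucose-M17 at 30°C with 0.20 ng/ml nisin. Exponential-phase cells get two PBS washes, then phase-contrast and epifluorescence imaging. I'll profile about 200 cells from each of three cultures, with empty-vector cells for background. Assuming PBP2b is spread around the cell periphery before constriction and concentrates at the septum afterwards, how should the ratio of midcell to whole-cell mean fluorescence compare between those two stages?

The fluorescence reports PBP2b's position only if Venus and PBP2b are made as one polypeptide. Nisin induction will produce a transcript containing Venus, the linker and pbp2b, but the Venus segment is being cloned through its stop codon. Ribosomes will terminate there and release free Venus, regardless of whether the following sequence is in frame. The membrane anchor and everything else that targets PBP2b are left behind.

Readthrough could make a little full-length fusion, but it would have to account for a substantial share of the fluorescence to reveal a septum, and it is likely to be roughly a percent or less. Any PBP2b made by separate initiation downstream, like that from the chromosome, will be unlabelled.

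Free Venus folds and matures in the cytoplasm, stays there through the PBS washes and gives a signal well above the empty-vector background. That control will therefore look reassuring. In the image, brightness will mainly follow the thickness of cytoplasm along the light path. Before constriction, midcell is the thickest part of the ovoid cell and should read somewhat above the whole-cell mean. As constriction proceeds, the waist narrows and the septum displaces cytoplasm, so midcell becomes relatively dimmer.

As planned, the ratio will not show the rise expected from septal recruitment. It should be near 1, or modestly above, before constriction, and similar or lower afterwards, even if PBP2b behaves exactly as assumed. The fix is to omit the Venus stop codon so that translation continues through the linker into pbp2b, then confirm the junction by sequencing and the full-length product by anti-GFP western blot. With an intact, functional fusion at low expression, the ratio should be higher after constriction begins.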